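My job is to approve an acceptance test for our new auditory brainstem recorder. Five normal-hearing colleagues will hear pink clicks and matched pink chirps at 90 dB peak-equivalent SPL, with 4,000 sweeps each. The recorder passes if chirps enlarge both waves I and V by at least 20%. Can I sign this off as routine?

The pass mark treats synchronising as something that can only help. But bringing different sites into step can put two inputs to a single site out of step, and its output may then fall. Here that site is the cochlear base, which loud low frequencies drive alongside its own. Wave I leans heavily on it, so I could end up rejecting a sound recorder.

Chirps at this level cut basal amplitude, probably through that mismatch. A pink spectrum makes the cut deeper and adds no percentage gain at the apex. I should expect almost no wave-I benefit, and less wave-V benefit than with white. I'll switch to a white pair and drop the wave-I criterion. Since the expected sizes are provisional, I'll set the wave-V pass mark by testing the same colleagues on our established recorder.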